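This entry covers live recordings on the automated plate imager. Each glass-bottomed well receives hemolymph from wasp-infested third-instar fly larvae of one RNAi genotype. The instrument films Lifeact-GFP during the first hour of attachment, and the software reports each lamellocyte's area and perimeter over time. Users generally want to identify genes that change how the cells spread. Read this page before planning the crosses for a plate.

A movie can reveal a gene's role only if its protein was depleted before the cell reached the well.

1. Drive hairpins with Tep4-Gal4 (Bloomington 76750). This progenitor driver is also on in lamellocytes, where it exceeds atilla-Gal4 in strength. Marker drivers start later and may leave protein behind.
2. Give every plate luciferase RNAi wells and frl, Rac2 or Cdc42 RNAi wells. The latter should contain stellate cells. WAVE or Arp2/3 knockdown spares lamellocyte shape and would make a good plate seem to have failed.
3. Allot two or more hairpins to each gene, because one alone may be ineffective or act off target.
4. Compare circularity, 4π × area / perimeter², at matched times, because outlines change during attachment.
5. Fix after filming and stain for Atilla and, where possible, the target. Protein should be lost from lamellocytes and kept in plasmatocytes in the same well. Beyond Frl and WAVE, efficiency is unverified.
6. Repeat genotypes that yield few lamellocytes with a later driver, since early silencing can disrupt their production.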